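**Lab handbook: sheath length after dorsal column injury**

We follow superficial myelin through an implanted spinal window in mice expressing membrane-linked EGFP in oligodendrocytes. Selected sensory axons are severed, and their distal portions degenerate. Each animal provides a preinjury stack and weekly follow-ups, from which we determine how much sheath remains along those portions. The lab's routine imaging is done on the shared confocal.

1. **Run this entire assay by two-photon at 920 nm.** Sheaths that outlast their axons can thin to faint strands between bright swellings. Confocal may render the strands as breaks, and deducting those probably overestimates myelin loss.
2. **Establish power, averaging and threshold on previously injured tissue.** Settings that suit healthy myelin can leave strands buried in background.
3. **Overlay the preinjury trace using local landmarks.** It shows where to search for weak signal.
4. **Project about eight slices for tracing, and examine breaks in single planes at high contrast.** Projections can obscure thin membrane.
5. **Measure swellings and strands as one sheath.** Both are surviving membrane. Exclude only lost ends and, by convention, signal-free intervals above about 1.5 µm.
6. **Record 100 × current length / preinjury length.** This makes long and short sheaths comparable, although it cannot restore undetected membrane.
7. **Image some injured and healthy sheaths with both systems in one session.** The evidence is qualitative and comes from cortex, so the bias needs estimating in spinal cord. Look for a confocal deficit unique to injured sheaths, bearing in mind that either system may miss membrane.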